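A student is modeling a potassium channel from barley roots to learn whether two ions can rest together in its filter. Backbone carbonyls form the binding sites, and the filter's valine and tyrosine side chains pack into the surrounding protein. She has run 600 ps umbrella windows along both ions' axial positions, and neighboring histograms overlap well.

**Why might her map mislead?**

A side chain that never contacts potassium can still reposition its coordinating carbonyl. If it rarely flips, short windows hold unequilibrated rotamer mixtures that can erase a stable state despite good overlap.

**What should she rerun?**

She should plot filter torsions per window, pick those that flip rarely or follow occupancy, and compute one map per rotamer, restrained identically throughout.

**Which map applies?**

Each is conditional and has its own zero. Torsional free-energy profiles with zero, one and two ions held bound reveal which rotamer each occupancy prefers.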